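In the pupal fly brain, the dendritic signal of T4 neurons persists for days after a driver starts expressing the cell-death gene hid, although it is almost gone in adults. If you ablate cells to test their influence on development, confirming loss only in adults can badly overestimate removal while the process is under way.

T4 dendrites grow from about 36 to 72 hours after puparium formation. With a driver starting at 15–20 hours, expect about half the dendritic GFP to remain when growth ends. With one starting near puparium formation, expect about a quarter at 48 hours and a seventh when growth ends. Both remove nearly everything by adulthood. These sizes are rough and rest on little data.

Why the signal lingers is unknown, and GFP intensity does not distinguish living cells from debris. Death and clearance may be slow, or the driver may be weak or reach cells gradually. Spared dendrites overgrow with either driver, and more with the earlier one, possibly because less remains to restrain them, though that driver also has weak, delayed expression in T5 neurons.

Whatever the cause, measure loss within your developmental window. Coexpress membrane GFP with hid, and image ablated and same-stage control brains during the process and in adults. Divide mean GFP by mean neuropil counterstain in a matched region and depth, then compare ablated with control values. This GFP misses cells that the driver has not reached, so confirm apparent loss with an independent label, such as a LexA-driven reporter.

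If much remains, switch to an earlier driver and measure again. In T4, this removes far more during growth, but yields fewer isolated survivors when you spare cells by heat-shock recombination. Give that heat shock once the cells begin emerging and before the driver turns on. Also check that neuropil layers and input targeting survive. Killing T4 and T5 together from the late larval stage prevents lobula plate formation, and starting around 18 hours still disrupts its layers.

These rates apply to pupal T4 at 25°C. They are not established for other drivers, neurons or killing genes, so run the same check there. The lag matters little if you only need the cells absent in adults.

Choose the driver that leaves the least material during your process while preserving the tissue and enough survivors to analyze. An unchanged feature supports independence from the ablated cells only for the period when they were largely gone. If much remains throughout, treat the ablation as partial and draw no conclusion from unchanged features.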